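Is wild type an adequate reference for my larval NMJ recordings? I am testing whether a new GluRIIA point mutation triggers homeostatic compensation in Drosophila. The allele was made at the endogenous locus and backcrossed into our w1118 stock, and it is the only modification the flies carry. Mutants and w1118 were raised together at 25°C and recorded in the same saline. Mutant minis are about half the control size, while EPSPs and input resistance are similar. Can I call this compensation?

Yes, w1118 is the right reference. Wild type becomes misleading when the experimental larvae carry a muscle Gal4 driver, which can reduce quantal size and increase release on its own, especially with warm rearing. Your flies carry only an endogenous mutation in a matched background, so there is no driver effect to account for. They also grew at 25°C, below the range where heat is known to weaken compensation.

Go ahead with the standard analysis. Obtain quantal content for each junction by dividing its mean EPSP by its mean mEPSP, and compare the genotypes, allowing for multiple junctions from the same larva. Then express the mutant's quantal size and quantal content as fractions of the w1118 values, called m and q. Complete compensation predicts that q is close to 1/m, so minis of half the usual size should come with roughly doubled quantal content.

Report all three measures with confidence intervals, along with the calcium concentration. Smaller minis with preserved EPSPs and unchanged input resistance support your reading that release has risen to compensate.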